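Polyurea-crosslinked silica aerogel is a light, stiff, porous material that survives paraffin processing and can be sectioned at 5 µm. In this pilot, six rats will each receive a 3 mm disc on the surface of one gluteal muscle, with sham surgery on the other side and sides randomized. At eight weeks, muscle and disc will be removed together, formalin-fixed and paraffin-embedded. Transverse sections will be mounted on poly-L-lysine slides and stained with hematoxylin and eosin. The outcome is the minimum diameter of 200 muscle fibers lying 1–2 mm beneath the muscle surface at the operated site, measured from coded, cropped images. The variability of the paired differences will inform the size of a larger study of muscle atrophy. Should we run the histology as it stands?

The main question is whether having a disc in only one side's block could change the measurement without changing the muscle.

A stiff implant could tear sections or make them lift from the slide. However, this material survives paraffin processing and cuts at 5 µm, and your fibers lie 1–2 mm from the interface. Even if some aerogel detached during staining, the muscle adheres to the slide in its own right, and you don't need the disc for your outcome.

The disc could also slow fixation or restrain shrinkage next to it. But it is porous and only 3 mm across, so formalin can reach the underlying muscle from the sides over a few millimeters at most. Any restraint should be concentrated at the attached surface, above your sampling band. If the disc tilts the fibers or the cutting plane slightly, minimum diameter is largely insensitive to that.

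A capsule could shift the sampling depth if you measured from the outside of the specimen, but your band is defined from the muscle surface. That depth also lets cropping remove the disc and capsule, so the coding should keep the reader blind. The sham site is less conspicuous, although the operation gives it a known anatomical position, and modest variation in locating it is part of the variability a larger study would face too. Real fiber thinning from the disc's pressure would belong to the effect you want to measure.

Finally, 200 fibers should give a reasonably precise mean for each side. Six pairs will give only a rough standard deviation, which is an ordinary limit of a pilot and would not be improved by different histology.

I see nothing here that calls for changing the method, so yes, run the histology as it stands.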